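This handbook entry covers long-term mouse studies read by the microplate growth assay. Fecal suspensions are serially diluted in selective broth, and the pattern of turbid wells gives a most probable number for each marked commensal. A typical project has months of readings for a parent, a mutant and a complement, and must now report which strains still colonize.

Wells turn turbid only when viable bacteria were shed into the sample. Months of clear wells can therefore conceal substantial carriage.

1. Keep negative mice to the shared endpoint, because they may remain colonized.
2. Collect final feces, then separate proximal small intestinal, ileal, cecal and colonic contents at necropsy, because defects can be regional.
3. Weigh, homogenize, dilute and plate selectively, comparing CFU/g within segments, because a complement undetected in feces may match its parent internally.
4. Pair fecal and gut results, verifying discrepant colonies, because evidence across organisms is thin.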